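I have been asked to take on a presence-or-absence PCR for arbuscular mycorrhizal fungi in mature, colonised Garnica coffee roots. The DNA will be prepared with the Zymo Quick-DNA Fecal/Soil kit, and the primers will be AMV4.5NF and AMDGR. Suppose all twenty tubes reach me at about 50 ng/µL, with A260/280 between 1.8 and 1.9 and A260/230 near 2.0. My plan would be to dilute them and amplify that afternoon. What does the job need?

I remember that purity readings can mislead with this material. Kit extracts of mature, colonised Garnica roots still give the fungal band at ratios around 1.1 and 0.3, so someone who rejects them on sight loses usable DNA. That is when it pays to try several dilutions, with and without added target, before discarding anything.

My tubes would be at 1.8 to 1.9 and about 2.0. Those are good ratios, and I would have no reason to reject any of them. With nothing facing the bin, that extra work has no decision to inform.

I will dilute each extract to 20 ng/µL and put 2 µL into a 25 µL Taq reaction containing 1 µM of each primer. The programme will be 35 cycles, with 45 seconds at 95 °C, 45 seconds at 58 °C and a minute at 72 °C. My usual positive and no-template controls will go alongside, and I will look for a band near 300 bp. The samples go straight into PCR that afternoon.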